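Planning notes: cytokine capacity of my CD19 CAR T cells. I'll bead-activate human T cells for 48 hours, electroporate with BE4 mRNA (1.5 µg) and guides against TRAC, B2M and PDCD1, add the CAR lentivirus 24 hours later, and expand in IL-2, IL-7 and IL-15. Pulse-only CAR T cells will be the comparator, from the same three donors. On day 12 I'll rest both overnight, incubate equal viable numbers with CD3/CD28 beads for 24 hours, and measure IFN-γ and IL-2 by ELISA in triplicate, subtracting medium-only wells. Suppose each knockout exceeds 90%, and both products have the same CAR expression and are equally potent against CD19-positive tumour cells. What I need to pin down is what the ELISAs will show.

The cytokine in your wells begins with a signal from the beads, so follow that signal first. Anti-CD3 must bind CD3 on the cell surface, and CD3 only gets there as part of an assembled T-cell receptor. Without TCR alpha, the remaining chains are retained inside the cell and degraded. Your initial activation works because it precedes editing, but by day 12 more than 90% of the edited cells will lack surface CD3. CD28 engagement alone produces little cytokine, and although the CAR contains CD3 zeta, it neither restores the surface epitope nor binds these beads.

What reaches the supernatant will therefore come mainly from the residual receptor-positive cells. Equal viable numbers will give you at least tenfold fewer responders in the edited wells, and subtracting medium-only values will not correct that. Nonresponding cells may also consume some of the little IL-2 produced. The ELISA will accurately measure what remains, but that will mostly reflect incomplete TRAC knockout.

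Editor delivery or the other knockouts could also change growth, differentiation or secretion, and your pulse-only comparator does not separate those effects. However, the mRNA is long gone by day 12, and equal potency against tumour cells argues against a major general defect. Any such change is likely to be small beside the loss of the receptor you are stimulating.

Expect strong IFN-γ and IL-2 from the pulse-only cells and roughly a tenth as much or less from the edited cells, with IL-2 possibly near background. That would not indicate poor cytokine capacity. Stimulate through the CAR instead, using CD19-positive targets alongside matched CD19-negative and target-only wells, or use immobilised CD19. Add PMA and ionomycin to measure receptor-independent capacity. With those stimuli I would expect broadly similar output from both products, and the beads can remain as a functional check of TRAC knockout.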